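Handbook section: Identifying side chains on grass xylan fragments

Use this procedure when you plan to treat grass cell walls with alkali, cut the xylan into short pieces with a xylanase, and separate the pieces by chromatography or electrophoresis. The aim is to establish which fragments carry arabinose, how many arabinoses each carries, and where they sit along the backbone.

1. Prepare three aliquots of every sample. Add GH62 arabinofuranosidase to the first and GH51 arabinofuranosidase to the second, each at 2 μM, and leave the third without enzyme. Hold them at 21 °C for 24 h. This comparison matters most, because linkage alone does not predict digestion. One GH62, and possibly others, takes off isolated α-1,3-arabinoses yet leaves those on consecutive xyloses after a full day, whether the pair is internal or begins at the non-reducing end. A GH51 is known that removes both kinds. Survival in GH62 alone therefore never excludes arabinose.

2. Treat a reference mixture identically, since findings vary from one laboratory to another. Use a xylotetraose bearing one isolated arabinose and another bearing an adjacent pair. Score the loss of each starting peak, because the xylotetraose product could come from either.

3. Let the references decide what you may infer. If GH51 clears both and GH62 leaves just the pair, take crowding as the working interpretation of unknowns cleaved only by GH51. Otherwise, these digests cannot tell you about spacing.

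4. Verify each assignment another way. Match the debranched product to a linear standard, place the side chains by tandem mass spectrometry, and use NMR if doubt remains. The neighbour need not be arabinose. In at least one fragment, 4-O-methylglucuronic acid on the next xylose towards the reducing end comes with the same resistance, whereas a fragment with a bare xylose in between is digested.

5. Give fragments that withstand both enzymes a cap-removing GH3 xylosidase, such as CgGH3 (2 μM, 24 h, 21 °C). Neither arabinofuranosidase removes arabinose capped by xylose. If nothing changes, keep a capping sugar among the candidates.

6. Record the enzyme sources and reference results with your data, since other members of these families may act differently. Report confirmed fragments by name and list the rest as unassigned.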